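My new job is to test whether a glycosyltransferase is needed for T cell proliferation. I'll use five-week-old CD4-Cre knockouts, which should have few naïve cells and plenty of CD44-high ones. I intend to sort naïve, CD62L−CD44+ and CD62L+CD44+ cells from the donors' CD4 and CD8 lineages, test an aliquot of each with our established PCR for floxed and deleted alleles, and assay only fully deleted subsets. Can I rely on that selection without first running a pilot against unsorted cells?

Yes, I can. The PCR directly reads the genotype of the populations going into the assay, at the age I'm using them. It requires no assumption that this enzyme's knockout behaves like anyone else's.

A comparison with unsorted cells would add nothing to that. In mice with this profile, the CD44-high cells of either lineage can be largely undeleted, even at five weeks. Their division could make a bulk preparation look healthy while the real mutants barely divide.

So I'll pool enough donors to obtain a fully deleted subset, label it with CFSE, and inject 2–6 million cells intravenously per Rag-deficient host. The matching subset from control littermates goes into other hosts. I'll examine lymph nodes on day 2 for homing and on days 4–7 for dye dilution.

Any subset overrun by undeleted cells tells me that mutants fail to persist or compete, but it doesn't separate dying from failing to divide. I'll go ahead as planned and take the proliferation answer from the CFSE profiles of the confirmed mutants.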